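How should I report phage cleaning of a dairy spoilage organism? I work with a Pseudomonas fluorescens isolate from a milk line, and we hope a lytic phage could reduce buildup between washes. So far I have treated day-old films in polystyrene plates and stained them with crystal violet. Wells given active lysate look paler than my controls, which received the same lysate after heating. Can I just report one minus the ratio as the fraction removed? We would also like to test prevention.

Your only control received heated lysate, which may not be neutral. Stock that no longer infects can still boost biofilm. Your treated wells could look pale because the controls gained material, and the same bias could mask buildup caused by live phage. Rerun the assay with plain medium as the denominator.

Start with 200 µL of culture per well at an OD600 of 0.15. Each strain and dosing time needs three sets of wells, receiving 10 µL of active lysate at roughly 10^6 PFU (P), heated lysate at the same dilution (H), or medium alone (U).

For cleaning, treat 24-hour films and stain sets at several times through the following 24 hours, since removal can be slow. For prevention, treat different wells at 0, 3, and 6 hours, then stain them all at 24 hours. Always take an OD600 reading first.

Subtract blanks and average the replicates within each independent run. Then present two results: 100 × (P − U) / U for active lysate and 100 × (H − U) / U for heated lysate. Negative values mean less biomass than in untreated wells.

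Next, inspect H/U, because your proposed calculation divides the fold change by that amount. Were it 1.5, you would credit a useless treatment with clearing a third of the film. Reports from different labs conflict, and your isolate may not respond at all, but you need a ratio near one before treating the controls as equivalent.

Your original comparison still tells you whether heating alters the lysate's effect, though it cannot single out infection. The comparison with medium includes everything in the lysate, and separating phage from debris takes purified phage or phage-free lysate.

Finally, if early dosing increases staining, don't assume the phage failed. See whether OD600 dropped, and look under the microscope for dead cells and extracellular DNA, which may help survivors stick.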